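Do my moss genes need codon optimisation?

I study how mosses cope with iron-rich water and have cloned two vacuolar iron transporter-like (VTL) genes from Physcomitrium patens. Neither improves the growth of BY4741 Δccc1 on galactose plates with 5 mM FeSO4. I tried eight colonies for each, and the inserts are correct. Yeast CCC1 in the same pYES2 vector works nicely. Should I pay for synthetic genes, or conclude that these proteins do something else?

Put your existing plasmids into Δccc1 in the DY150 background before you buy anything. This W303 derivative can reveal rescue by plant VTLs that show nothing in BY4741. Your eight colonies all have one genetic background, so their agreement cannot address that possibility. Nor does the CCC1 control settle it, because yeast's own transporter may rescue where a weaker one cannot.

Ask for the wild-type parent when you request the mutant. You could instead remove CCC1 from another W303 strain, but you would have to validate that host yourself.

Alongside the two moss transformants, make a parent carrying empty vector, a mutant carrying empty vector and a mutant expressing Arabidopsis VIT1, all in DY150. A VTL already known to rescue is a valuable extra check on sensitivity.

Spot a fivefold dilution series of each on synthetic galactose medium minus uracil, using paired plates with no added iron and with 5 mM FeSO4. The first plate should support every strain. The second should suppress the empty-vector mutant and permit growth of the positive controls. If it does not, vary the iron until they separate. Then look for moss transformants growing further along the series than the empty-vector mutant, even if they lag behind the parent.

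Should both remain negative, reduce the iron and check whether the proteins accumulate and where they go. Poor accumulation would be a reason to consider codon optimisation. Failure in yeast would still not exclude transport in moss.

The strain effect is unexplained and only thinly documented, so your retest is how you will learn whether it extends to these proteins. For now, write that they did not complement in BY4741 and that possible background dependence makes this inconclusive. If they do rescue, you have evidence for iron leaving the cytosol, with its destination, metal specificity and localisation in moss still open.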